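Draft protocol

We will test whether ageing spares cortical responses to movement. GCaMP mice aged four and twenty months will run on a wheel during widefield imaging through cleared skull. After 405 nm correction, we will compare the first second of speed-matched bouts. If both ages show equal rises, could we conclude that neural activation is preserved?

Comments

This treats equal optical readings as equal amounts of target, although other material affects those wavelengths. Such a contribution can fill in for a missing signal. Mutant spores nearly lacking dipicolinic acid can look normal by ultraviolet absorbance, because something else in the extract absorbs instead.

Here the other material is blood. Through cleared skull, running onset can generate a fast rise and slow decline with no calcium indicator, the rise possibly from vessels constricting. That could conceal a weakened neural response, especially if vessels behave differently with age. Since 405 nm correction may leave the artifact in place, equal rises would not establish preservation. Please revise as follows.

1. Add GFP-only mice at both ages, matching expression, skull preparation, optics and speed.
2. Process all groups identically, and check whether corrected GFP traces are flat.
3. Compare the approximate GCaMP-minus-GFP differences between ages, with confidence intervals.
4. Use glass windows throughout if possible. They largely eliminate the early artifact, although the slow decline still needs its control.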